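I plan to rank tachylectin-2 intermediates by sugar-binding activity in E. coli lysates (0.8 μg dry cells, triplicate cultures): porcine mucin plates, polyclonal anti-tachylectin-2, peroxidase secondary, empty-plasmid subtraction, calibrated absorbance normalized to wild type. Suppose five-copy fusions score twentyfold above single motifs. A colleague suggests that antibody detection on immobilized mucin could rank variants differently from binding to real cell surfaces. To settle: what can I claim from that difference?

The absorbance responds to antibody bound to whatever lectin remains on the mucin after washing. It therefore combines the amount of soluble, folded protein in the lysate, its retention on mucin and its recognition by antibody. Empty-plasmid subtraction removes the host background, so without mucin binding a variant should sit near zero. Sticky, misfolded lectin could escape that subtraction, but it is an unlikely source of a twentyfold gain, and competition with free N-acetylglucosamine would expose it.

Unequal antibody recognition could also favour the fusions. However, single motifs bind by assembling into five-bladed propellers, so the species retained on the plate should present broadly similar epitopes. For closely related sequences detected with a polyclonal serum, a modest bias is plausible, but one approaching twentyfold is not.

The colleague is right that glycan identity and spacing differ between mucin and cells, which could reorder variants with similar scores. A reversal here would require a large change in preference between proteins built from essentially the same binding sites. Moreover, the stated aim is to rank sugar-binding activity in lysates, for which mucin is a reasonable ligand.

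The supportable claim is that five-copy fusions yield roughly twentyfold more mucin-binding activity per unit of cell mass than single motifs, provided the single-motif signal is above background and within the calibration. This is total functional output, including expression, folding, assembly and survival as well as binding. It does not specify affinity per molecule or binding to a particular cell type, and the ranking stands without either measurement.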